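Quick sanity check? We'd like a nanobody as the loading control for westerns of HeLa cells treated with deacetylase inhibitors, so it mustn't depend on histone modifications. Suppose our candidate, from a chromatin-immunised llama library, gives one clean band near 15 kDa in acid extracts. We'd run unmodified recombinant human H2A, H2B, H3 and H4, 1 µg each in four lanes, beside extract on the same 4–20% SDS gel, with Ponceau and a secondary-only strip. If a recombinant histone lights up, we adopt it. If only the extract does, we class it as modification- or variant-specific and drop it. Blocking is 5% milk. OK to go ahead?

A clean band near 15 kDa in an acid extract fits a core histone. One microgram of each recombinant protein is ample, Ponceau will reveal failed transfer, and the secondary-only strip covers detection background. Milk is mainly a concern for some phospho-specific reagents, and a visible extract band would show that it permits binding here.

The difficulty lies in the decision rule. The llama was immunised with chromatin, where histones exist as folded partners, and nanobodies often recognise conformational surfaces. The candidate might therefore bind a site formed jointly by H2A and H2B, or by H3 and H4. SDS separates those partners, but the core histones run close together on a 4–20% gel, H2A and H2B especially so. Overlapping proteins can partly refold and associate on the membrane once SDS is removed. The extract could thus present an epitope that no single-histone lane can supply. This is a possibility rather than the certain explanation of a negative result, but it means that an extract-only signal does not establish dependence on a modification or variant. The rule could discard a suitable reagent.

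The positive branch also has a gap. Binding to recombinant histone shows that no modification is required, but not that modifications are tolerated. An epitope containing an unmodified tail lysine could be masked by acetylation, making the loading signal fall in precisely the treated samples it is meant to normalise.

The gel should go ahead with two additions. First, include lanes of mixed recombinant H2A plus H2B and of all four histones together. A signal in a mixture counts as recognition of unmodified histones, and the candidate should be dropped at this stage only if single and mixed lanes are all negative. Second, run matched, non-saturating amounts of untreated and inhibitor-treated extract. Adopt a candidate that binds recombinant material if its signal tracks the histone Ponceau stain equally in both extracts, and reject it if treatment shifts that ratio.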